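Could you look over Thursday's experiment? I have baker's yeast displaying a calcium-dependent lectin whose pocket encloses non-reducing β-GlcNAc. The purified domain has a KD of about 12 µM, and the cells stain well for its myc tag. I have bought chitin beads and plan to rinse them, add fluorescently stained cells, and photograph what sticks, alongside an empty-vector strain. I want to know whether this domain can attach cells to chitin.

Add a partial chitinase digestion first, or a working lectin could look inactive. At your affinity, a cell needs several simultaneous contacts, but each long chain offers just one suitable end, possibly buried. Cutting the chains supplies more.

1. Rinse the beads and set some aside untreated.
2. Treat the rest with *Trichoderma viride* chitinase. As an unvalidated starting point, try 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes.
3. Wash thoroughly, since the liberated sugars compete for your lectin.
4. Combine cells and beads 3:1 in medium containing 10 mM CaCl₂, pairing both strains with every preparation.
5. Add 1 mL medium to 200 µL of mixture, invert, and wait two minutes. Invert again, allow ten seconds for settling, and remove the supernatant. Repeat once.
6. Score attached/(attached + free) across about ten fields, without counting cell clumps as adhesion.

Adopt the mildest digestion that separates the strains and preserves the beads. Support comes from one lectin and one bead source, so let your untreated sample show whether digestion matters for yours.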